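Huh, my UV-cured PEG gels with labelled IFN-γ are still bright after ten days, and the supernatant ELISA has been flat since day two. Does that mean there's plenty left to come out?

Probably not. A plateau since day two suggests the mobile fraction has already left. The glow could be:

- Protein coupled to the network or aggregated during curing, which is likeliest. At low cytokine loadings, initiator radicals may damage or tether nearly all of it. Cure and wash blank gels, then soak the IFN-γ in. If you must encapsulate, try a shorter cure with LAP at 405 nm and recheck recovery.
- Intact protein trapped in a tight mesh. Use longer PEG, less polymer or a degradable crosslinker.
- Free dye fixed in the gel, or background. Desalt the stock and image a blank gel at identical settings.

Move a gel into fresh buffer with 0.1% BSA for 24 hours, then measure the liquid's fluorescence and run the ELISA. No signal in either means it's stuck, fluorescence alone suggests dye or damaged protein, and an ELISA signal means some is still releasing. Base your dosing on measured release.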